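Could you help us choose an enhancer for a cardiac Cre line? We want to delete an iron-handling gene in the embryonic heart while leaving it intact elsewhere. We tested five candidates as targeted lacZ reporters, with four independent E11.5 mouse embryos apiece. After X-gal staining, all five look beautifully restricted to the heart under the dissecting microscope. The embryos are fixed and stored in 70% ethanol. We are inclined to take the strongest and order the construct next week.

Hold the order until you have looked inside the livers. An enhancer active in both organs can appear perfectly heart-restricted, probably because the liver lies immediately underneath and is coloured by blood. Such a driver could delete your gene in developing red cells, and you might mistake the consequences for a cardiac phenotype. How often liver activity is missed is unknown, so test your own candidates.

1. Photograph each embryo and give the liver its own provisional score.

2. Section all five candidates, including the cleanest. With so few, you need no ranking by fetal liver accessibility, which would only suggest where to look anyway.

3. Write "no xylene" on the processing request and speak to the technician, because routine clearing can dissolve the X-gal product. Move the embryos through 80% ethanol, 95% ethanol and three baths of 100% ethanol. Continue through 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Give every bath 20 minutes.

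4. Take 5 µm sections covering heart and liver, preferably dewaxing and mounting without xylene as well. Photograph them in bright field without counterstain to find the signal, and use haematoxylin and eosin to establish which tissue holds it.

5. Count a liver as positive when its cells contain blue on two or more sections. Inspect the round, darkly staining erythroblasts in the sinusoids as well as the hepatocytes. Process a nontransgenic embryo alongside, and make sure the original heart stain remains. If it has faded away, a blank liver tells you nothing.

6. Require agreement between two independent embryos, as these are targeted insertions, and cut more if a new domain turns up. Record positives over scorable embryos and how they were examined. Describe any uncut liver negative as "not detected in whole mount".

Build the driver from the strongest candidate whose liver stays blank in well-preserved sections. Any that stain the liver are still real heart enhancers, but they do not suit this deletion.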